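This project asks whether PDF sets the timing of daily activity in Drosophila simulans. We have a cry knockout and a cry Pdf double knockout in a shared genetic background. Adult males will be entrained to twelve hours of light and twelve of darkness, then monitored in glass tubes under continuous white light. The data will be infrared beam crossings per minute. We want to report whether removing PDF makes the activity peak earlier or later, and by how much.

The primary analysis will test whether the genotype difference changes with light intensity. In D. melanogaster, flies lacking CRY still sense light visually, and the additional loss of PDF makes phase depend on brightness. They can peak hours after cry controls in dim light and hours before them in bright light, while the controls hardly move. Replication at one intensity cannot expose this. The dependence is not established in D. simulans, so our design will check for it.

1. We will assign about 30 flies per genotype to each of 30, 300 and 1,000 lux, measured at the tubes. Entrainment and temperature will match. We will log lamp type and irradiance, since lux transfers poorly between spectra.
2. Recording will last nine days. Phase will be the peak of a cosine fitted to each fly's second day, because double-mutant rhythms may fade too soon for a long regression.
3. We will report rhythmicity over days three to nine and period for every condition. Any period difference will contribute drift even on day two.
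4. At each intensity, we will calculate d, the double-knockout circular mean minus the control circular mean, and wrap it as ((d + 12) mod 24) − 12. Positive values will indicate later peaks.
5. We will resample flies within each condition to test whether this difference varies with intensity. Jumps approaching twelve hours have an ambiguous direction and will prompt intermediate intensities.
6. We will repeat the entire series, since runs may disagree by a few hours.

We will claim a general advance or delay only if its sign holds across intensities. Otherwise, each statement will name its light level. Conclusions will concern behavior, because a claim about the clock would require measuring PER amplitude and localization in the fifth small ventral lateral neuron and the CRY-positive dorsal lateral neurons.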